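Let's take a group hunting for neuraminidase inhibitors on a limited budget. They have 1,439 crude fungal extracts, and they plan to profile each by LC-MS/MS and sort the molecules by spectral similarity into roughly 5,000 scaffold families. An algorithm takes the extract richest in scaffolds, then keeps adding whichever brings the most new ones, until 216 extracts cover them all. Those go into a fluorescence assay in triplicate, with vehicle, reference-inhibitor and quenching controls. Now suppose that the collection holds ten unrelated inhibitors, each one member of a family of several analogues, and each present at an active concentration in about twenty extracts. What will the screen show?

My first worry is that covering a family doesn't guarantee including its active member. The algorithm could tick off a scaffold using an inactive analogue, and it discards 85% of the extracts.

How often would that lose an inhibitor? Each has about twenty chances to get in. Even a random 216 of 1,439 would miss all twenty with a probability of roughly 0.85 to the twentieth power, or 4%. That means about 0.4 inhibitors lost out of ten. Losses would be serious if each occurred in only one or two extracts, but these are much commoner.

Could the selection do worse than random? It could if an inhibitor's twenty producers were near-identical, so that one inactive relative displaced them all. Nothing here suggests that pattern, and favouring rich extracts should, if anything, improve the odds of including a producer.

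So I expect the screen to recover nine or all ten inhibitors, each in about three extracts on average. That makes roughly 30 active extracts, or 13–14% of those screened, and perhaps more if the inhibitors favour rich extracts. The group will need to dereplicate repeated hits, but should retain nearly all the inhibitors for 15% of the assays.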